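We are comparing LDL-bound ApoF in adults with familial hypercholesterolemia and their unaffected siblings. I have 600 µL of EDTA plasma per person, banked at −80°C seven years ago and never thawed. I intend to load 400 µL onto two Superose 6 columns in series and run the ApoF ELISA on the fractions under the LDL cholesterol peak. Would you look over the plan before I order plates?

Order enough plates to cover every 1 mL fraction from ahead of LDL to beyond albumin. Even in unthawed tubes, ApoF detaches from LDL over months to years and turns up near 96 kDa. With LDL fractions alone, both patients and siblings would read almost zero, concealing any difference.

Measure lipids first, pass the plasma through a 0.45 µm filter, and load the columns after calibrating them with size standards. Split the ApoF trace at its low points, and add up concentration times volume for each peak. Then calculate:

**Original LDL-bound ApoF per mL = (LDL-peak amount + 96 kDa-peak amount) / 0.4 mL.**

Do not count the intervening 470 kDa peak, which is HDL-associated and apparently stable. Include it only when checking recovery against unfractionated plasma, where you should lose less than about a tenth.

Expect roughly 1 µg/mL in siblings with normal lipids. Label the results as reconstructed, since validation is still limited, and run a fresh sample to confirm that it lacks the late peak.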